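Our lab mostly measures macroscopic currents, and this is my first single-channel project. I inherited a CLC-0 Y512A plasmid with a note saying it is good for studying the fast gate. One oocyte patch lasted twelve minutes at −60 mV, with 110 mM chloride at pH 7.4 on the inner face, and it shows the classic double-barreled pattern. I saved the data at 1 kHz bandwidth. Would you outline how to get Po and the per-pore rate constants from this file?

The Y512A slow gate keeps closing at −60 mV and pH 7.4, and some of those closures are brief enough, under 200 ms, to hide among the longer fast closures. If you analyze everything, or cut only the long silences, you will charge that time to the fast gate. At a Po near 0.6, having a tenth of the time inactivated costs about a fifth of the opening rate and a tenth of Po, while leaving the closing rate almost intact.

Begin by making two copies of the file. Smooth one to about 5 Hz, which averages away fast flicker and reveals slow closures. Filter the other to about 100 Hz and idealize it as zero, one or two open pores.

Next, graph the logarithm of the fraction of zero-current dwells longer than t against t. The initial straight decline gives the fast time constant τ₀, and slow closures lift the tail above it.

Now take out every zero-current event longer than 5τ₀, which should be around 50 ms. Neither its time nor the steps entering and leaving it may count anywhere. You will lose fewer than 1% of genuine fast closures. Refit τ₀ whenever voltage, chloride, pH or temperature changes.

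Call the surviving times T₀, T₁ and T₂, and the counts of steps from i to j Nᵢⱼ. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), the opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁). Allow for missed events if dwells are close to the filter's dead time.

Finally, look for occupancies of (1−Po)², 2Po(1−Po) and Po², for τ₀ near 1/(2α), and for agreement between α and N₁₂/T₁. A higher N₁₂/T₁ signals leftover inactivation. State how much time you removed and how the answers shift with cutoffs from 4τ₀ to 10τ₀. If these tests fail, fit a scheme that includes inactivated states.

C212S is a much cleaner background, though it too may have slow closures too short for any cutoff. The comparison rests on limited recording at one voltage, so check your own 5 Hz traces if you switch.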